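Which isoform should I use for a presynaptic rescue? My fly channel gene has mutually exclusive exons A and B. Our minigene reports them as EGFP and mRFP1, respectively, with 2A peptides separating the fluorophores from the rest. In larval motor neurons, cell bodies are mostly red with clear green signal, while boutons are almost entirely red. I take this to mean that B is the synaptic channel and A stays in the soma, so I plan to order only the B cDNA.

Order both. Your fluorophores are detached from any channel, so their distribution cannot tell you where either membrane isoform goes. A stronger majority color in boutons is something these reporters can show, although the evidence is confined to one gene and the cause is unresolved.

To find out whether your gradient follows the exon, make a version with B green and A red. Image both lines identically, excluding aggregates, and obtain D = log2[(bouton B/A)/(soma B/A)] for each larva. Positive values in both lines support an exon-linked shift, while opposing signs point to the fluorophores. Test two-sided, and see whether the result withstands sparser expression and altered background subtraction.

Calibrate "almost entirely red" as well. Separately for boutons and somata, the molar reporter B:A is sqrt(R1 × R2), where R1 is your present line's red/green and R2 is the new line's green/red. Even this can overstate the native preference.

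Test rescue with each cDNA, and use endogenous isoform-specific tags before calling either one the synaptic channel.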